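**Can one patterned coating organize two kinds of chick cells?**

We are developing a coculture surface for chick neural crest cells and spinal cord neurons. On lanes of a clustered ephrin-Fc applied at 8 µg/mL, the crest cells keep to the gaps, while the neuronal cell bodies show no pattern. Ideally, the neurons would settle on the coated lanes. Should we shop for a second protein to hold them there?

First try your current protein at 40 µg/mL or more, alongside 8 µg/mL. Retaining cells can take more cue than repelling them, so crest avoidance does not show that the neurons received enough. Include Fc controls matched to each dose in molarity and clustering antibody. For each cell type, divide its on-lane density by the sum of its on-lane and off-lane densities. You want neurons above 0.5, crest cells below it, and controls near it. The fivefold guideline comes from limited mouse evidence, so let this comparison decide your purchase.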